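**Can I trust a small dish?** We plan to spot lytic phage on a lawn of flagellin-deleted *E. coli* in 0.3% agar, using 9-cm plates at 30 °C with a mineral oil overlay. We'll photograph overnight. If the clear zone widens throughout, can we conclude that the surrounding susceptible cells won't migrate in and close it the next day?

**Best answer:** Evaporation is the first thing people will query, and the overlay covers that.

Forecasting from an early, growing clearance can mislead on swim plates. Killing leaves attractant uneaten, and the flanking fronts swim toward it, so a widening sector can later close down to a narrow travelling infection.

That reversal needs cells able to swim up a gradient. Yours have no flagellin, so however much attractant remains in the clearing, they cannot pursue it. Your conclusion about migration holds, although resistant colonies growing in place are a separate question. Keep the 9-cm plates and the overnight schedule, and measure the zone's diameter as usual.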